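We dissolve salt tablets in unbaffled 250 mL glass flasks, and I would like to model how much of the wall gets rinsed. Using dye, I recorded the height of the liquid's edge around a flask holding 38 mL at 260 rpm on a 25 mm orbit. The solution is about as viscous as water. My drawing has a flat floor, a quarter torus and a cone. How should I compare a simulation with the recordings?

Your heights arise as the bulk liquid circles the flask, sweeping over the rounded heel onto the cone and leaving a thin film behind. In glass that path is smooth. Your drawing interrupts it with a slight crease, because a quarter torus ends vertically while the cone tilts inward.

Remove that crease first. A volume estimate makes it look harmless, but near your conditions it can cost up to roughly 15 mm along the crest and tail and add a spurious shoulder. Measure the widest inner radius R, heel radius r and tilt α from vertical. Sweep the heel through 90° + α, attaching the cone at height r(1 + sin α) and radius R − r(1 − cos α).

Then run a volume-of-fluid calculation and plot where liquid fraction passes 0.5 against angle from the centrifugal force. Sample 0.05 to 1 mm from the glass, moving inward until the outline settles. Judge front, crest and tail separately, allowing the crest to be about 3 mm low.

You need not resolve the water film or tune surface tension, since neither repairs the crease. Its effect at other settings is uncertain, so run both drawings if you need that number.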